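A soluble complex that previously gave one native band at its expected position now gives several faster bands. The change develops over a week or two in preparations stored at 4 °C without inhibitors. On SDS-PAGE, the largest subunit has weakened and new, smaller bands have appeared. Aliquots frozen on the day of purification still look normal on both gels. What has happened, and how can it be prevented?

A trace protease, most likely co-purified, has almost certainly clipped the largest subunit, leaving trimmed or dissociated complexes that run faster. The normal frozen aliquots show that this happens during storage. Work from those, since cleavage is irreversible, and change the next preparation as follows.

1. Snap-freeze single-use aliquots on purification day and store them at −80 °C. This alone may be enough.
2. Purify quickly and cold, with an inhibitor cocktail and 1 mM fresh PMSF at lysis. Add cocktail again to the final pool, as PMSF decays within hours in water. Include 1 mM EDTA after any nickel step unless the complex needs metals.
3. Keep refrigerated material for only two or three days. Filter it at 0.22 µm and add 0.02% azide if your assay allows, since microbes are the other likely protease source.
4. If you need longer at 4 °C, add ion exchange or gel filtration to remove the protease.

To choose inhibitors quickly, leave filtered samples of good material at room temperature for a day or two with nothing, EDTA, AEBSF or E-64, then compare them by SDS-PAGE. Protection points to a metalloprotease, serine protease or cysteine protease, respectively. If clipping persists and the complex is recombinant, map the cut by mass spectrometry and alter the exposed linker.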